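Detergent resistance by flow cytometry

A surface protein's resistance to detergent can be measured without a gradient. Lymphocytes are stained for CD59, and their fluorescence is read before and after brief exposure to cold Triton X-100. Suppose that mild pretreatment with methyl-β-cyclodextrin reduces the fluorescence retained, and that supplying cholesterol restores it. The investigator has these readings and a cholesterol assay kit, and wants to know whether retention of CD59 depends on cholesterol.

Measure phosphatidylcholine and sphingolipids along with cholesterol. Mild cyclodextrin treatment can deplete both and release a protein while bulk cholesterol appears unchanged. Added cholesterol may then rescue retention by restoring membrane order, so neither the kit alone nor the rescue identifies what was extracted.

Prepare vehicle, treated, add-back and time-matched recovery samples in three independent experiments. From washed aliquots that have never met detergent, remove nuclei and pellet membranes at 100,000 × g for an hour. Assay protein and cholesterol, blot total CD59 and flotillin, and quantify the other lipids in a chloroform-methanol extract by mass spectrometry. Using amounts per milligram of protein, calculate each loss as 1 − treated/vehicle.

Cholesterol loss is a supported cause if cholesterol alone falls and add-back returns both it and retention to baseline. If other lipids fall, describe retention as cyclodextrin-sensitive and restored by cholesterol loading, then test reduced cholesterol synthesis. Laboratories differ on which lipids are lost, so check your own cells, remembering that bulk assays can miss losses confined to the surface.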